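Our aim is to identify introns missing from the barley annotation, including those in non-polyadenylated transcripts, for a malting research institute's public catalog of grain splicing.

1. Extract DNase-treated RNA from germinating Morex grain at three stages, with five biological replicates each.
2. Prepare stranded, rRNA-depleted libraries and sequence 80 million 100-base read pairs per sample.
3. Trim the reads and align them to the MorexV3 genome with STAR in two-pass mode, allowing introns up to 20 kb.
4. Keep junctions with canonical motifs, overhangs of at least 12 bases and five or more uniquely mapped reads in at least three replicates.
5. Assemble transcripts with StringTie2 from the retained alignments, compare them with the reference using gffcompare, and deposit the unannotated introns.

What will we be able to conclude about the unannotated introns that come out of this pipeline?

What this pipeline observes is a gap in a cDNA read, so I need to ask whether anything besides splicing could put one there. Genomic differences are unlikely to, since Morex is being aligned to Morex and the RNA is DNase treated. But could the aligner itself create the gap? Barley is mostly repeats, and rRNA depletion retains intronic and transposon RNA. An unspliced read from one repeat, carrying an edited base or a sequencing error, may score better when split between two similar copies within 20 kb. That alignment can be unique, have long overhangs and land on GT and AG. The same sequences are present in every replicate, so it can recur, and the second pass will encourage it.

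I would therefore conclude only that the output mixes real introns with an unknown share of possible alignment artifacts. Before StringTie2, I would align the sequences surrounding each junction's two splice sites to each other. Where they are similar, I would count their genomic copies and check whether the joined exon ends occur contiguously anywhere in the genome. Junctions with similar flanks that are multicopy, or that have such an unspliced explanation, should lose their supporting alignments. Merely overlapping a repeat should not disqualify one, since real introns do that too. Then assemble and deposit the survivors as screened candidates.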